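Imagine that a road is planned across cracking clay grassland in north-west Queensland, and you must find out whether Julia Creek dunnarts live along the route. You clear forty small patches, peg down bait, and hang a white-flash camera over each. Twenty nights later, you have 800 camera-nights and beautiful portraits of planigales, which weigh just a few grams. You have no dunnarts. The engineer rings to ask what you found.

Your answer depends on how often this setup detects this species where it is present. The planigales cannot tell you, and neither can camera success with other dunnarts. Expect these cameras to detect Julia Creek dunnarts about a tenth as often per night as box traps. Perhaps they dislike the flash or bare ground, but that is untested.

So begin with data from occupied sites. The evidence is narrow, other labs report mixed outcomes, and infrared or drift-fence setups need their own figures. Check by alternating methods on the same occupied grids, lifting camera bait whenever traps are open.

Next, divide independent detections by working trap-nights, requiring ten-minute gaps between camera events. Call that p. For today, use one in two thousand for cameras and one in two hundred for traps.

Now calculate the chance of at least one detection, P = 1 − (1 − p)^n. With n at 800, cameras give about a third. You would miss a resident population two times in three! Traps give about 98%. For a desired probability C, you need ln(1 − C)/ln(1 − p) trap-nights, so 99% takes around nine hundred with traps.

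Then repeat with Poisson limits on your count, and again with ambiguous pictures included. A handful of events leaves severalfold uncertainty in p. Recaptures, patchiness and sparser populations all make the formula optimistic, so spread your effort over places and sessions.

Look at the other animals too. During a rat plague, traps may fill and cameras may do better, although that evidence is unpublished. Otherwise, set 100 box traps 50 metres apart, baited with peanut butter and bacon, for seven nights in the cool, dry season.

Finally, report P. Tell the engineer that the survey had about one chance in three, that it establishes neither absence nor scarcity, and that the route needs trapping.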